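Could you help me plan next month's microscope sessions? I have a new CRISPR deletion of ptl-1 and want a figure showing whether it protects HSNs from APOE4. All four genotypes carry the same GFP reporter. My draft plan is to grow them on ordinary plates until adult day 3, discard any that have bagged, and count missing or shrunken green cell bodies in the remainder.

Discarding bagged worms removes your worst cases, so sterilize every imaging group with FUdR from mid-to-late L4. Drop soma size, which the deletion alone can change. Instead, calculate the proportion of proximal axons with an anterior hook, an atypical diagonal or a right-angle turn beyond the normal ventral one. Include L4 and day 1 images to confirm that these apparent wiring mistakes arise later. Record blebbing, beading and absence separately on coded slides, checking absent cells by differential interference contrast. The evidence is limited, so verify that each score follows bagging in unsterilized siblings.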